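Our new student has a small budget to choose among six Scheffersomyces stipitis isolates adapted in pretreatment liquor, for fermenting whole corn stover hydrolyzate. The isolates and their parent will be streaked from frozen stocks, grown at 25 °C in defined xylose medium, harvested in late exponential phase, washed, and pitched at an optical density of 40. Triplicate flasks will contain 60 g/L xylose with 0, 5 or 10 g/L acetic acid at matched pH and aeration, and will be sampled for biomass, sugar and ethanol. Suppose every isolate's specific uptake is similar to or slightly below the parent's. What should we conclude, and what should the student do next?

We would be tempted to say that adaptation achieved nothing, but how much opportunity does this assay give the isolates to show an advantage? Matched pH and aeration remove the obvious differences in acid stress and oxygen supply, and harvesting at the same growth phase makes culture age an unlikely explanation. Regrowth from frozen stocks would erase temporary acclimation, which is reasonable because we want a heritable improvement.

Equal optical density is less reassuring, since adapted cells may differ in size or clumping. If biomass is also inferred from turbidity, a small deficit in specific uptake could be a calibration error. At a density of 40, oxygen transfer may also hold all seven strains to similar rates, while the heavy pitch largely removes the need to grow under stress.

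The larger gap is between our test medium and the material these yeasts must ferment. Pretreatment liquor contains furans and phenolics as well as acetate, and whole hydrolyzate brings abundant glucose. There, cells consume glucose first and must then induce xylose metabolism amid ethanol and inhibitors. Our cells arrive already induced on xylose and never face that transition. The parent could look just as good here yet stall once glucose runs out in hydrolyzate. We cannot be sure that any isolate handles this better, but these flasks would probably miss it if one did.

We should conclude only that the isolates show no uptake advantage as dense, xylose-grown cells at these acetate levels, and discard none on that basis. The student should next compare all six with the parent in small triplicate flasks of one batch of whole hydrolyzate, at matched pH and aeration, pitched at equal dry mass at the intended process level. If the defined-medium flasks have not been run, this should replace them. Sampling should continue well past glucose exhaustion, and the choice should go to the isolate that finishes the xylose soonest with a good ethanol yield.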